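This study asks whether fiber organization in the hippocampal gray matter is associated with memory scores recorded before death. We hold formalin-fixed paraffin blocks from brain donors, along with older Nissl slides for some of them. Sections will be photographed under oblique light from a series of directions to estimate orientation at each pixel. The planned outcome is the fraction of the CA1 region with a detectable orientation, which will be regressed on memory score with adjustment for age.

All primary measurements will come from new sections scanned while still in paraffin. Routine xylene treatment drops gray matter orientations into noise, so our outcome would count undetected fibers as absent. Staining gives only partial recovery. The older Nissl slides will therefore be excluded, because mixing stages could turn a preparation difference into an apparent association with memory.

1. We will float adjacent 5 µm sections onto glass and dry them below the melting point of the wax. No xylene, alcohol, stain or solvent-based mountant will be applied. Exposed glass will be cleaned.
2. Computational scattered light imaging will use illumination at about 45°, advanced in 15° increments through 360°. Exposure will be set on waxed tissue and held across angles, since stained-slide settings may saturate.
3. Every image will be divided by its angle-matched diffuser image, blurred and normalized beforehand.
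4. Peak pairs about 180° apart will define orientations as (φ₁ + φ₂)/2, modulo 180°. Multiple pairs will be recorded as crossings.
5. Before any wax is removed, a reviewer blinded to memory scores will inspect gray matter for clear pairs, local coherence and agreement between adjacent sections. Strong white matter signal will not count as proof of gray matter sensitivity.
6. Sections will then be stained and rescanned to delineate CA1. White matter directions should match between scans.
7. Using the paraffin scan, we will divide the number of CA1 pixels with an accepted pair by all CA1 tissue pixels, applying identical peak criteria to every donor. This fraction will enter the regression.

Support for the paraffin advantage is thin, and the proposed mechanism, greater refractive index contrast, is unconfirmed. We will check the advantage by imaging spare sections before and after dewaxing. Conclusions will refer to oriented tissue structure, since the measurement cannot single out axons.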